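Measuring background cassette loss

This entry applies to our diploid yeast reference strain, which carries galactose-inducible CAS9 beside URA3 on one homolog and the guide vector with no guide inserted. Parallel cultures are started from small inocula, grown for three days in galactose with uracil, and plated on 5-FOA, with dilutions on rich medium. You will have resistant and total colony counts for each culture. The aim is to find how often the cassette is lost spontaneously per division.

1. Treat these counts as an ordinary fluctuation assay. With a guide against dispersed repeats, days of induction would kill most cells and leave altered survivors whose CAS9 loss was probably caused by cutting. Such counts could not give a spontaneous rate. This strain has no guide, so Cas9 is not directed to cut.
2. Test a sample of resistant colonies for the cassette by PCR, because a URA3 point mutation also gives resistance. Correct the counts if such mutants are common.
3. Calculate the final number of viable cells per culture, N, from the rich plates. With a small inoculum, N approximates the number of divisions.
4. Fit the counts to a Luria–Delbrück distribution by maximum likelihood, allowing for the fraction plated, to obtain m, the expected losses per culture. A simple average would be distorted by early losses that left many descendants.
5. Report m/N with its confidence interval as the spontaneous rate in this medium. No allowance for cutting or its duration is needed.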